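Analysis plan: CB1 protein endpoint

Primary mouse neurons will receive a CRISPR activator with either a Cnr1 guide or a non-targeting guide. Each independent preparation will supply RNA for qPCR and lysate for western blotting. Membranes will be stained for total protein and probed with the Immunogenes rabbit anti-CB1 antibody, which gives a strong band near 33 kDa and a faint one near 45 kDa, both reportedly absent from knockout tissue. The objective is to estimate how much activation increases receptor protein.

A quick measurement of the strongest band could wrongly classify successful activation as a failure. With this antibody, the ~33 kDa band tends to stay essentially unchanged while the ~45 kDa band rises about two- to fivefold. Loss in a knockout establishes that a band depends on the gene, but not that it grows with extra transcription.

Summing the bands would also mislead. If the responsive band supplies a fraction f of the control signal and rises F-fold, the sum changes by 1 + f(F − 1). Tripling a band that supplies 20% would register as only 1.4-fold.

The analysis will therefore proceed as follows.

1. The ~45 kDa band is designated the primary readout before any samples are run.
2. A lysate dilution series will establish the linear range of each band, with separate exposures if necessary. This prevents saturation from making the strong band look constant.
3. Each band's signal will be normalized to total protein in its lane and divided by the control mean for that same band. Both fold changes will be reported, even if one shows no change.
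4. Protein and mRNA will be compared for direction only, since their increases need not be proportional.
5. The conclusion will be checked with a second antibody, such as Cayman anti-CB1, or a functional assay of agonist response.

Evidence for the selective increase is limited, and results from other laboratories are mixed. The analyst must therefore verify the pattern in pilot cultures before the main experiment. If the antibody, target or species changes, responsive bands will be identified afresh and confirmed in independent samples.

Figures will label bands by apparent mass. Their identities are unresolved, so the lower band will not be described as immature or nonspecific.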